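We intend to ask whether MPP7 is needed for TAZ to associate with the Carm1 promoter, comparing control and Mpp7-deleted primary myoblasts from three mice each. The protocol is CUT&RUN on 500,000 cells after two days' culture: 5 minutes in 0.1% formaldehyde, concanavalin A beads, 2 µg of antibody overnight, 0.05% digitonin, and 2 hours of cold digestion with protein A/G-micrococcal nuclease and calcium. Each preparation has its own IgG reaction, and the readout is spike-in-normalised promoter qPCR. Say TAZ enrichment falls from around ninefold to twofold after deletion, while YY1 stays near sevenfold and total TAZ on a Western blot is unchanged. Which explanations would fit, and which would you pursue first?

Let's first ask whether the signal means occupancy. Antibody and tethered nuclease can release accessible chromatin indiscriminately, and an active promoter is an easy target. To explain our result, though, that background would have to sit far above the matched IgG, then drop more than fourfold in the TAZ reaction while holding steady in the YY1 reaction. A general change in accessibility, permeabilisation or recovery should move both. Background could contribute to the remaining twofold, so we shouldn't insist that this represents residual binding, but it is a poor explanation for the selective fall.

Could deletion instead have pushed the cells towards differentiation, changing TAZ activity indirectly? Two days allows some drift, but losing most of the signal this way would take a large shift in the population. Steady YY1 and total TAZ make that less likely, and MyoD and myogenin staining would reveal it.

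That leaves us with where TAZ is and what holds it there. MPP7 might help TAZ enter or stay in the nucleus, since a whole-cell blot would look identical if TAZ moved to the cytoplasm. Alternatively, nuclear TAZ might be normal but poorly recruited. TAZ has no DNA-binding domain, so MPP7 could stabilise its contact with a bound partner such as YY1 or a TEAD, or maintain that TEAD's occupancy.

We would read the result as showing that MPP7 is needed for most TAZ association with the Carm1 promoter, while YY1 binding is independent of it. We'd pursue localisation first, by immunofluorescence or fractionation, and test known TAZ targets such as Ccn1 and Ccn2 in the existing CUT&RUN material. Less nuclear TAZ and losses everywhere would point to availability. Normal nuclear TAZ with a selective loss at Carm1 would favour recruitment, which we'd follow with TAZ–YY1 co-immunoprecipitation, MPP7 CUT&RUN and rescue by MPP7 re-expression.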